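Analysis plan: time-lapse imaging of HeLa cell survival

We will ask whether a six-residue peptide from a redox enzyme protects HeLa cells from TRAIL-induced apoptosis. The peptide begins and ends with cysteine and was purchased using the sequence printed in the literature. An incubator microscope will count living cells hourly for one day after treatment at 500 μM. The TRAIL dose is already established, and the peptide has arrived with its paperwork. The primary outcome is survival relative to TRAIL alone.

Eligibility of the material will be decided before imaging. We will compare the termini on the certificate with the published methods. H- and -OH denote free ends, whereas Ac- and -NH2 denote caps. Printed sequences often omit caps, and suppliers leave ends free by default. A peptide with terminal cysteines can protect when capped yet severely damage cells when uncapped. If our lot has free ends, we predict survival well below untreated wells with peptide alone, and little or no rescue. Comparison with TRAIL alone could then wrongly dismiss the motif, so we will obtain acetylated, amidated peptide and controls.

Capped stock will be reduced with dithiothreitol for 30 minutes at 37°C, using at least one molecule per disulfide. Ellman's assay, corrected for the reductant's signal, will establish the amount needed. All controls will receive equal carryover.

Tolerance will be measured from 10 to 600 μM without TRAIL, under the final medium, density and imaging schedule. Any uncapped stock will run alongside. From live-cell counts, viability will be 100 × (treated − blank)/(untreated − blank), with cell-free wells as blanks. Only doses retaining about 90% or more will advance. This check is essential because evidence for the toxicity is thin, and its threshold and mechanism are unknown. Toxic doses will be repeated with catalase to test for peroxide involvement.

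For the efficacy analysis, peptide and TRAIL will be added simultaneously. A cysteine-to-serine analog will assess thiol dependence, although its tolerability cannot establish that of the parent. Parallel plates will supply ATP and membrane dye measurements. Intact membranes without preserved ATP will be interpreted as possibly delayed death.

Conclusions will be restricted to this cell line and stimulus, with new titrations for any other. We will not extend the toxicity prediction to cyclic peptides, whole proteins or peptides whose cysteines are all internal.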